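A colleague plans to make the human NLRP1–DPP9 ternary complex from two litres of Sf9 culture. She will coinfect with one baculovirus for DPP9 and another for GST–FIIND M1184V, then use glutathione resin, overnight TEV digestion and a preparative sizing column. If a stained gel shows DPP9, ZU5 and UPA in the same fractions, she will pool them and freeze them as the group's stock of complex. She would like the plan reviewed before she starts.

Add a third virus, encoding SUMO–UPA. The ternary complex needs a free UPA in addition to the complete FIIND, and free UPA is the limiting component in the coexpression she proposes. Although FIIND M1184V cleaves itself, that two-virus preparation shows essentially bare DPP9 dimer by SEC–MALS.

Her gel would not reveal this. DPP9 still comes down with FIIND and coelutes with it, and cleaved FIIND contributes a UPA band whether or not a second copy is bound. FIIND alone binds DPP9 weakly, with a Kd of a few micromolar and rapid exchange, so the pair probably separates during the analytical run.

I recommend the following revision.

1. Join SUMO directly to residue 1213, with no linker. Sf9 proteases will then remove it and leave UPA with its native N-terminus.
2. Coinfect with this virus, the DPP9 virus and the virus for TEV-cleavable GST–FIIND, residues 1064–1376. M1184V is a good choice, since it is almost entirely monomeric and gives better separated peaks than wild type.
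3. Carry out the GST capture, TEV digestion and gel filtration as planned.
4. Before pooling, inject 50 µl of the complex fractions at 0.5–1.0 mg/ml onto Superose 6 for SEC–MALS. Look for a double peak whose front is roughly 250 kDa, consistent with a DPP9 dimer carrying one FIIND and one extra UPA. Material near 200 kDa is DPP9 by itself.
5. Grow a small flask with only the original two viruses, and analyse it identically. Findings on this point vary from lab to lab, and this will show how her own material behaves.

The third virus should stay unless that flask also produces the heavier species and its composition is confirmed. With these changes I approve the plan, and she should freeze the fractions that pass the mass measurement.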